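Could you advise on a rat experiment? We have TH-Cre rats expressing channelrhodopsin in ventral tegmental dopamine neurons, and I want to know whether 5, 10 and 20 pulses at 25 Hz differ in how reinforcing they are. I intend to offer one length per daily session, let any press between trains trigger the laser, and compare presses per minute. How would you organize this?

A press rate reflects both the reward and how quickly the animal can collect another. In mice whose lever re-arms at once, 4, 8 and 16 pulses at 25 Hz sustain similar rates, likely because pressing cannot go much faster. Making the lever ineffective for 1 s after each train pulls down responding for the shorter ones. Your schedule could therefore miss a real difference.

Findings vary among labs, and this separation isn't established in rats, so begin with a pilot.

First, train to steady pressing on your proposed schedule. Next, test every rat on 5 and 20 pulses, each with no lockout and with a 1 s lockout starting when the train ends. Counterbalance the order. Score presses per minute outside stimulation, as the number of trains earned is limited by the schedule. If the lengths diverge only, or further, with the lockout, immediate re-arming is masking their difference.

Try random ratios averaging 5–10 presses too. They separate 50 from 20 Hz in rats, though that concerns frequency rather than duration.

Take 1 s as your starting value, tune it from the pilot, and then run all three lengths.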